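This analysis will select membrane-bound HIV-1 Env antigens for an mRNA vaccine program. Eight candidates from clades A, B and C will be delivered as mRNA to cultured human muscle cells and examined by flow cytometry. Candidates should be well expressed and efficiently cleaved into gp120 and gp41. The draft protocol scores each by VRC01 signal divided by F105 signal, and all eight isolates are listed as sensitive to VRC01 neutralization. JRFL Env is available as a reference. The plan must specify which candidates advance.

Sensitivity to VRC01 neutralization does not guarantee the VRC01 staining on which the draft score depends. On transfected 293T cells, JRCSF Env is well expressed and behaves as efficiently cleaved, yet it barely stains with VRC01 or b12, both of which neutralize its pseudovirus. With F105 also near background, the ratio is uninformative and can eliminate a good antigen. How far this behavior and the readouts below extend to other isolates or muscle cells isn't established, so each candidate will be examined beside the reference.

1. We will assign each candidate an expression marker outside the CD4 binding site, either 2G12 or PGT121, choosing one whose epitope it carries. VRC01 will not serve as the measure of expression.

2. We will stain candidates, JRFL and mock-transfected cells in the same run with that marker, VRC01, F105 and the cleavage-dependent antibody PGT151. Mock signals will be subtracted.

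3. We will inspect VRC01 staining before calculating any ratio. Where it is strong, the draft score will be used. Where it is weak, the Env will remain a candidate.

4. For each weakly staining candidate, we will judge PGT151 against the expression marker and then F105 against the same marker. Strong PGT151 with weak F105 binding will count as indirect support for cleavage.

5. We will compare these values with JRFL, using the same marker for both. Much weaker VRC01 staining despite matching expression, matching PGT151 and low F105 will suggest that the draft score is misleading.

6. We will read the differences as graded, without a fixed cutoff. In JRCSF, blocking cleavage only halves PGT151 binding and roughly doubles non-neutralizing binding, so a positive PGT151 stain alone will not suffice.

Well-expressed candidates with strong PGT151 and weak F105 binding will advance, however faint their VRC01 staining.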